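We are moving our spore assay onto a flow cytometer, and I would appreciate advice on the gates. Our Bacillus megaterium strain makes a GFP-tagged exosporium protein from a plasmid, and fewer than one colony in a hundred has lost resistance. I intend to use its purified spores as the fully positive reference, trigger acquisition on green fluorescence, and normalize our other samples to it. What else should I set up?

Trigger on scatter, because a green trigger would hide unlabeled spores. Plasmid strains can produce many of these despite near-complete marker retention, so yours cannot be assumed fully positive. Build the reference with one chromosomal copy of the fusion, expecting lower intensity but more uniform labeling. Gate spores by scatter, set the fluorescence threshold with untagged spores, and divide positive events by all gated events in independent preparations. The expected labeling, around nine tenths or higher, rests on just one species, so use your measured fraction and verify it by microscopy.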